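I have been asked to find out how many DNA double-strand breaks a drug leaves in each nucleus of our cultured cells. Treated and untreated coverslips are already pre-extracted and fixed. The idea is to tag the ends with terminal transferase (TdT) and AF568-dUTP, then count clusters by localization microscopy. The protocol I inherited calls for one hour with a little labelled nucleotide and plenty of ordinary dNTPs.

What does a count require? Each break needs dye on it. This recipe was meant for apoptotic nuclei, which glow even when many ends are missed. TdT seems to add natural nucleotides much faster than bulky fluorescent ones, so some ends would probably acquire completely dark tails. No image processing could recover those breaks.

I will therefore put the dye in excess and give the enzyme time. Each coverslip gets 100 µL of reaction buffer with 50 µM AF568-dUTP, 10 µM total natural dNTPs and about 4 µL of kit TdT. It stays at 37 °C for 12 hours in a dark, well-humidified box, followed by three PBS washes and 30 minutes of blocking.

These conditions rest on limited, qualitative evidence, so I will vary time and dNTP concentration on identically damaged samples. I want background-subtracted counts to level off while a no-TdT control stays low. Brightness can wait. Even then, I won't know the absolute detection efficiency, and I must check specificity with Ku or MRE11, since TdT also labels other free 3′ ends.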